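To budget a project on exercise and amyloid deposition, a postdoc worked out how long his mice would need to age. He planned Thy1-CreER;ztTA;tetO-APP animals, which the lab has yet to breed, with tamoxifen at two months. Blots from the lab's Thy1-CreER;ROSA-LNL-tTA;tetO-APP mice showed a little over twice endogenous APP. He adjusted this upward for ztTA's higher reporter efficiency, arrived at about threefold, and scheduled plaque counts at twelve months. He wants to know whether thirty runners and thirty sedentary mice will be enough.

The threefold figure was borrowed from mice carrying a different Cre-to-tTA converter. Scaling it assumes that the new combination works, yet ztTA with neuronal CreER and tetO-APP can give no detectable transgene despite its stronger promoter. He should expect endogenous APP levels until shown otherwise. If neither group makes human APP, no sample size will reveal an effect on plaques.

He should default to ROSA-LNL-tTA and qualify any new combination before budgeting.

1. Breed about four mice each as nontransgenic, responder only, converter plus responder, untreated heterozygous triples and treated heterozygous triples.
2. At about eight weeks, give the treated group 180 mg/kg tamoxifen intraperitoneally for five consecutive days, and harvest two weeks later. Pilot tolerability, because deaths occur and become much more common with age.
3. Look for human APP with 6E10, using his existing expressing lysate as the positive control.
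4. Measure total APP with Y188 and standards from 0.5 to 4 times endogenous. Divide each APP/GAPDH ratio by the nontransgenic mean ratio. A result of 1 means no added APP.
5. Assess leak directly in the untreated triples.
6. If treated mice are negative, examine stop-cassette excision and tTA transcripts, or change converters.

Even a working cross may miss his deadline. ROSA-LNL-tTA gives about two- to threefold APP, while plaques within a year typically take five- to tenfold, depending on the mutations. He could consider the directly Cre-dependent Swedish/Iberian APP allele at ROSA26, which needs no converter. Heterozygotes reach only about twofold, but homozygotes should reach three- to fourfold, with plaques roughly nine months after onset.

The case against ztTA rests on little evidence, and a colony-specific defect remains possible, so he may reasonably include it in the pilot. Group sizes should wait until he has a model that deposits amyloid and an estimate of how much its plaque burden varies.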